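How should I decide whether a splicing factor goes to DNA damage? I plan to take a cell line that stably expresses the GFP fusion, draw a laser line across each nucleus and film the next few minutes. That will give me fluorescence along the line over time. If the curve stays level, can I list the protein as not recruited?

Best answer: You could be listing a protein that can accumulate as one that cannot. In U2OS cells, stable SNRPA1-GFP gives little or no stripe, yet forms one when transcription or splicing is inhibited. That is not established for other factors or cells, but their level curves deserve the same follow-up.

Compare vehicle with one hour of 50 μM DRB or 100 nM spliceostatin A, keeping laser settings identical and including GFP alone. Call a drug-only stripe inhibitor-dependent. If none appears, confirm damage with γH2AX and try higher, transient expression. Report no detectable recruitment only if that also shows nothing.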